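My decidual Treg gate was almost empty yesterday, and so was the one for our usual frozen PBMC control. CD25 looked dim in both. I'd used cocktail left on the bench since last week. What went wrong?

The old cocktail is the likeliest cause. Your usual PBMC control failed too, which points away from the decidua or its digestion. A week of warmth and light can degrade fluorophores, especially tandems such as PE-Cy7, and a modest loss of CD25 signal is enough to empty a Treg gate.

Stain control PBMCs with old and fresh cocktail side by side, include a CD25 FMO, and run QC beads first.

- If only the fresh mix works, discard the old one. Make it on the day and keep it cold and dark.
- If both are dim and the beads are off, ask the facility to check that laser and detector. Also confirm that you loaded your usual settings and compensation.
- If both are dim and the instrument is fine, try another CD25 vial or lot, then another PBMC aliquot.

Yesterday's files may already hold a clue. If CD25 was on a tandem, extra signal in the parent channel, such as PE, suggests breakdown.

Don't report Treg frequencies from that run or lower the gate to recover them. If you included FOXP3 and it stained normally, FOXP3 against CD127 may give a rough estimate. Restain any leftover cells, and get the control looking normal before using another decidual sample.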